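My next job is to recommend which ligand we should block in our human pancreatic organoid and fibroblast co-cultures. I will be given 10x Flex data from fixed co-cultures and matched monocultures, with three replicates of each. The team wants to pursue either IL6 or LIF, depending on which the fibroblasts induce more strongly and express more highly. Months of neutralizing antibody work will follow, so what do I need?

I have two questions here, and summed counts could mislead me, since one Flex probe can provide almost a gene's whole signal. For induction, I'll pool raw counts per probe by sample and cell type, compare totals, and calculate normalized fold changes. If a gene's probes agree, I'll keep its sum. If they conflict or are too sparse, I'll request qPCR. Abundance is harder, because even well-balanced probes don't guarantee equal detection of IL6 and LIF. I'll measure both ligands by ELISA before recommending an antibody.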